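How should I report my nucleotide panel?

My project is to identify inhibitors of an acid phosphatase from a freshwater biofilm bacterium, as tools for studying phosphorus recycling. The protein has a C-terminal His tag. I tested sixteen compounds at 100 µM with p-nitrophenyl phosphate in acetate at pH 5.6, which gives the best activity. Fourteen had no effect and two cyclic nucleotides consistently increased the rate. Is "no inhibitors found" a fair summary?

Your two stimulators were measured only at the acidic optimum. Stimulation suggests an interaction, and a ligand that speeds up an acid phosphatase there can inhibit it at pH 8. The fourteen inactive compounds could also conceal inhibitors, so test the whole panel across pH before writing that summary.

1. Make 50 mM sodium acetate at pH 5.6 and phosphate-free Tris at pH 8. Include 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 in both. Add your biofilm's pH if it differs.
2. Begin with 15 nM enzyme and 1 mM substrate, and find the linear time range in each buffer. If a condition is slow, use more time or enzyme and keep it in the screen.
3. Test every compound in every buffer at 100 µM, with replicates. Add 1 mM for possible weak ligands if they dissolve.
4. Transfer timed 60 µL samples into 100 µL of 3 M NaOH and read at 405 nm. Quenching is essential because nitrophenol colour depends on pH. Subtract enzyme-free blanks and divide each rate by its own buffer's vehicle rate.
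5. Keep anything that reproducibly inhibits beyond control scatter at any pH, and report that pH. Never average across conditions, since opposite effects could cancel. Run a dose series across pH for both stimulators.
6. At the inhibitory pH, vary substrate concentration S and inhibitor concentration I. Compare the competitive model, v = Vmax·S/[Km(1 + I/Ki) + S], with alternatives. Measure Km at each pH, because a Km shift alone changes percentage inhibition. Repeat in a second buffer, then favour the inhibitory pH in later work.
7. Check tag-free protein in the assay and by size-exclusion chromatography, because a tag can alter both assembly and ligand response.

The evidence for pH reversal is limited to one enzyme and ligand, and its cause is unknown. Your own measurements must establish whether it happens here.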